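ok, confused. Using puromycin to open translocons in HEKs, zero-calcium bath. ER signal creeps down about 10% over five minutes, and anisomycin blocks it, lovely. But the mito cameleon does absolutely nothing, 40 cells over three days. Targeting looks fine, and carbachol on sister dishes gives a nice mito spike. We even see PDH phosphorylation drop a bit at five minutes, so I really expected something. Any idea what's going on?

My best bet is that any mitochondrial rise is too small for your cameleon to see. Carbachol creates brief, high-calcium microdomains that open the uniporter, whereas a 10% leak over five minutes is mostly pumped away, especially in zero calcium. PDH could integrate a tiny rise, but its phosphorylation also falls when ADP or pyruvate inhibits its kinases.

I would try these in order:

1. Switch to a more sensitive sensor. D1 and D4 cameleons, and even 4mtD3cpv, can catch a spike yet miss changes near rest. Try mito-R-GECO1, or alternatively mito-GCaMP6s, since a larger signal just above resting calcium matters more here than having a ratio. Compare F/F0 with time-matched vehicle and include a pH control, because matrix alkalinization also brightens these sensors.

2. Add 1 µM thapsigargin in the same bath. If this larger leak barely registers, you cannot expect to see puromycin's.

3. Repeat puromycin in 1 to 2 mM calcium, with Fura-2 on sister dishes. A response would suggest that supply was limiting, although it could now include store-operated entry.

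4. Repeat the PDH blot with anisomycin and, separately, MCU knockdown. If both prevent the drop, you have good evidence for calcium transfer even with flat imaging. If it survives knockdown, suspect a metabolic effect. Include anisomycin alone, since it also stops translation.

Before running anything, align your 40 traces to the addition, normalize to baseline and average by day, against vehicle if you have it. A small shift may already be there.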